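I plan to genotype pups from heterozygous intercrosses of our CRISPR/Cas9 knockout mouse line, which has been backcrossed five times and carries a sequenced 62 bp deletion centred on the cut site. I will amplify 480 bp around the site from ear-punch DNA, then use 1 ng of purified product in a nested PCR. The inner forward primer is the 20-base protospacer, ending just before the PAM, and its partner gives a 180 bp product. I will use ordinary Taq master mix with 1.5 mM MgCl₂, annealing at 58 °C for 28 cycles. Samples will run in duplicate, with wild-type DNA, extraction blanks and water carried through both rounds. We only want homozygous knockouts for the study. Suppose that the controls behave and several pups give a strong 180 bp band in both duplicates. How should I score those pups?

Your inner forward primer sits on the very sequence that the deletion removes. Cas9 cuts about three bases before the PAM, so the protospacer has seventeen bases on one side of the cut and three on the other. A 62 bp deletion centred there takes out about 31 bases each way, which leaves the knockout allele with none of that primer's binding site. The 180 bp band therefore reports wild-type sequence, and both wild-type pups and heterozygotes should give it.

Could a true knockout produce it anyway? With a small indel, the primer might still bind well enough to extend, but here there is no partial site left. Mispriming elsewhere in such a short template is unlikely to give a strong band of just the right size, and your magnesium and annealing conditions are ordinary. Mosaicism would matter in a founder, but after five backcrosses you are following an inherited, sequenced allele. Clean blanks and water also argue against contaminated reagents.

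What the blanks cannot exclude is a trace of a littermate's tissue on an individual ear punch. One nanogram of first-round product is roughly two billion molecules, so another 28 cycles could turn a small wild-type minority into a strong band in both duplicates. That could occasionally make you discard a real knockout. The same saturation means that brightness cannot tell you whether a pup has one wild-type copy or two. And picking knockouts by a missing band would be risky, because a failed reaction looks identical.

Fortunately, your first round already holds the answer. The wild-type allele gives 480 bp and the deleted allele gives 418 bp, which should separate easily on a 2% agarose gel, with heterozygotes showing both.

So score those pups as carrying a wild-type allele, either wild type or heterozygous, and keep them out of the knockout group. I am very sure of what the primer detects, because that follows directly from the coordinates. Then drop the nested step, run the first-round products from all the pups beside a known heterozygote, and enrol those that show only the 418 bp band.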